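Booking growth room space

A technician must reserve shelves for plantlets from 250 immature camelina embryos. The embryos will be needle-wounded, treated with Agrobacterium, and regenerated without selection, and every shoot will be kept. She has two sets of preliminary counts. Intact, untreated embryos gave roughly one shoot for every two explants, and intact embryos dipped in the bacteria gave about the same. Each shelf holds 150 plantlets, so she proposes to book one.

Neither set of preliminary embryos was wounded, whereas the whole production batch will be. Matching counts in intact tissue cannot show what inoculation does after pricking. In immature camelina embryos, pricking can roughly double shoot formation, and subsequent inoculation can more than double it again. Untreated dishes may therefore understate the need for space about fivefold.

The booking should rest on the combined treatment. Prick and inoculate at least three dishes of 20 embryos, culture them for ten weeks with Timentin but no selective agent, and average the shoots per starting embryo across dishes. Multiply this yield by the batch size, then divide by shelf capacity. If the reservation cannot wait, assume three shoots per embryo. This gives 250 × 3 ÷ 150 = five shelves, to be revised by a count during elongation.

That allowance has limited support and may not hold for another genotype or bacterial strain, which is why the local measurement matters. It describes total unselected shoots, so the number of transgenic plants must be estimated separately.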